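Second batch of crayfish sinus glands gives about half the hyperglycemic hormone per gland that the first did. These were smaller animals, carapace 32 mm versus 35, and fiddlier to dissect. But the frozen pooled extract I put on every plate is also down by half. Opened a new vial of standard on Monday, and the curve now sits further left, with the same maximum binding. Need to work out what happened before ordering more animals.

The new standard is my best bet, so I'll hold off ordering animals. The frozen pool fell by the same factor, which smaller crayfish and awkward dissections can't explain. In a competitive assay, a standard containing more active hormone per nominal amount moves the curve left and makes every sample read low, without changing maximum binding. Either the new stock is too strong or the old one was weak, so the first batch could be the one that's wrong.

1. I'll start with the pool's raw B/B0 on plates from before and after Monday. If that is unchanged, the pool is intact and the calibration has moved. A halving of the curve's midpoint concentration would account for the whole drop.

2. Next I'll check the vial size, reconstitution volume and dilution series for a twofold slip, and whether each label gives net peptide or total powder weight.

3. Then I'll run one plate with fresh dilutions of both standards, the pool at three dilutions, and a few extracts from each batch. Parallel standard curves about twofold apart, with the batches agreeing, would settle it. If the old standard is gone, the pool can link the two sets of plates.

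4. To find out which standard is right, I'll need an independently quantified vial or amino acid analysis. A280 will do if I have enough pure, carrier-free stock. If the records are sound, I'd suspect the old stock of adsorption or freeze-thaw losses.

If the curves are parallel, I can put both batches on one scale by expressing results relative to each plate's pool, leaving absolute amounts provisional. If they aren't, I'll rerun the saved extracts against one verified standard. Size, moult stage and dissection losses only need attention if a batch difference survives that.

From now on, I'll freeze the standard in single-use aliquots in low-binding tubes with 0.1% BSA, and overlap old and new vials on a plate before switching.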